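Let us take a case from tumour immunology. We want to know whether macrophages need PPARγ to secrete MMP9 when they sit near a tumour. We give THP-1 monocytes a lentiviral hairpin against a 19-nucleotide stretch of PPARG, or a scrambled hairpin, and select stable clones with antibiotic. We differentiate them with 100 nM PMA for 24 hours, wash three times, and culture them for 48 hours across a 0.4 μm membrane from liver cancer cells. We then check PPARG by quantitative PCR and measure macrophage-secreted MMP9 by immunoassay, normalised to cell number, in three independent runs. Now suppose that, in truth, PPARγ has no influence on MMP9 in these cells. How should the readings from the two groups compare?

The MMP9 starts in cells that differ by hairpin and by clone, as well as by PPARγ. A hairpin can repress unintended transcripts through its seed sequence, and THP-1 clones can differ in their response to PMA. Neither a scrambled control nor PPARG qPCR excludes this. To matter, though, the accident must appreciably shift differentiation or MMP9 output. That is possible, especially with one clone per group, but nothing here predicts it or gives it a direction.

Once made, MMP9 is mostly secreted as proenzyme. The washes discard the early output, and some later output stays on cells or binds TIMP-1, but these losses should be similar in both groups. The rest can cross the membrane and mix with any MMP9 from the cancer cells. To create a false difference, that contribution would need to be both substantial and altered by the knockdown. PMA-treated THP-1 cells secrete MMP9 abundantly, so they will probably dominate. Dividing by the final macrophage count then largely corrects for unequal attachment.

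Expect lower PPARG mRNA in the knockdown group and about the same MMP9 per cell in both. If a reproducible difference appears, try a second hairpin in pooled cells, or a hairpin-resistant rescue, before crediting PPARγ.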